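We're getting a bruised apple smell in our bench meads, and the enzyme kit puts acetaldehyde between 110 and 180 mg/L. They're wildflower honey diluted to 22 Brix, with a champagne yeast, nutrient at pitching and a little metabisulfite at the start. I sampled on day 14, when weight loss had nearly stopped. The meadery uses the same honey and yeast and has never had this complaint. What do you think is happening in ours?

My best bet is oxygen. Bench vessels have far more headspace and surface per litre than a tank, and once CO2 production slows, air gets in through closures and during sampling. Use at least 90% full vessels after the foam subsides, fit water airlocks, and stop any shaking near the end.

Next is a young or stalled fermentation. Healthy yeast takes acetaldehyde back up late on, so day 14 may not compare fairly with the meadery's finished product. Check sugar and pH today. If it's dry, give it two more weeks sealed on the lees. If it's sweet, suspect low nitrogen or a pH below about 3. Next time, split about 200 mg/L of assimilable nitrogen over the first three days and hold pH above 3.2 with potassium bicarbonate.

Also check the metabisulfite, which is easy to overdose at bench scale and makes yeast produce more acetaldehyde. However, 50 mg/L of SO2 binds only about 35 mg/L, and the bound form doesn't smell.

To separate these, run your current setup beside full, unopened airlock bottles with and without sulfite, sacrificing duplicates on days 14 and 28. If all stay high, ferment some of the meadery's freshly pitched must in your vessels and compare it with their tank at the same age, which will separate recipe from vessel.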